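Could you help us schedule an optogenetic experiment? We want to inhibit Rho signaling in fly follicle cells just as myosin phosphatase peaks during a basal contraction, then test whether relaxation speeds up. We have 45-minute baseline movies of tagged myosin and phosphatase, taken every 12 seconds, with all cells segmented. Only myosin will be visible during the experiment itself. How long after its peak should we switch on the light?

Derive the trigger from phosphatase at the myosin patch. The enzyme moves there from the surrounding basal surface, so your segmented-cell averages will be almost flat and their peak times unreliable, even with the edges removed.

1. In registered cells, hold a small square inside the brightest medial spot of time-averaged myosin.
2. Compare its bleach-corrected traces with whole-cell traces, looking for local phosphatase pulses over a steady total.
3. Use the τ maximizing local corr[myosin(t), phosphatase(t + τ)] as your delay. Expect about a minute, and subtract your tool's response time.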